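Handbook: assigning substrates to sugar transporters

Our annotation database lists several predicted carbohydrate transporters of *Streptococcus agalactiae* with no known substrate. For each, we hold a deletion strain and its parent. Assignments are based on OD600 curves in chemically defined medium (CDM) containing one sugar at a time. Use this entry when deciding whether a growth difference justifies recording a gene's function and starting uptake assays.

An assignment assumes that the strains differ only by the deletion. Adapting them in CDM can break that assumption, because mutants of the fatty acid synthesis repressor FabT can reach a fifth or more of a culture within one to three overnights. If they spread in the parent alone, a harmless deletion could look defective.

1. Streak both strains on Todd Hewitt (TH) agar and grow at least three colonies of each separately overnight in TH, where this selection has not been seen.
2. Dilute into fresh TH, grow to OD600 0.4, and freeze a pellet to record the starting genotype.
3. Wash twice in sugar-free CDM to remove broth nutrients. Inoculate at 0.05, including sugar-free wells to reveal background growth.
4. Leave the first one or two doublings out of the fit, since cells are still adjusting. Take the rate from the straight part of log OD against time, and record lag separately.
5. If there is no straight part, repeat with a same-day CDM preculture of two or three doublings. Sum log2(final OD/starting OD) across CDM steps and keep it low, because each generation allows more selection.
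6. Sequence *fabT* from whole inocula and endpoint populations on every sugar, since single colonies can miss mixtures. Look for double peaks or overlapping traces. Divide mutant peak height by the combined mutant and wild-type heights to estimate frequency. Variants under about 15–20% can go unseen.
7. Regrow late-rising or discordant cultures in TH and retest them. Adjustment should reset, whereas mutations persist.
8. If extended CDM culture is essential, passage the parent alongside and sequence both genomes to identify changes caused by the medium.

Record a candidate substrate only when the defect repeats in cultures without detectable *fabT* changes. Evidence for this selection is limited to one background and one low-potassium glucose recipe. For others, CDM preculture is acceptable if triplicates remain wild type after one and three passages in both media.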